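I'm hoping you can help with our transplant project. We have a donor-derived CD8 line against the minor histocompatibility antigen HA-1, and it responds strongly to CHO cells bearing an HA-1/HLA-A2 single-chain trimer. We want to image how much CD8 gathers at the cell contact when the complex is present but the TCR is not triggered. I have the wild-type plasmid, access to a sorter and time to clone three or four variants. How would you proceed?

Make V152E your lead construct, numbering from the first residue of the mature heavy chain. This α2-helix change can silence unrelated TCRs. Use your remaining slots for other helix substitutions, but expect most to leave activity, because T cells need very little functional ligand. Even K66A, the best-known hotspot mutation, transfers unreliably between peptides. It can also reduce surface expression despite the tether, so weaker CD8 recruitment might merely reflect less HLA-A2.

Build every variant with HA-1, transfect transiently and add your T cells for about three hours. Keep only those whose CD107a, IFN-γ and TNF responses are as low as with untransfected cells. Confirm this in stable clones sorted for high HLA-A2, matched to wild type.

Before imaging, move the mutation into a nonstimulatory trimer and coexpress it with a small amount of wild-type agonist. It should boost the response if it still engages CYD8, meaning the CD8 coreceptor remains functional.

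These checks matter because V152E is supported for just two specificities. Also, silence in this assay does not prove that all TCR binding is gone.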